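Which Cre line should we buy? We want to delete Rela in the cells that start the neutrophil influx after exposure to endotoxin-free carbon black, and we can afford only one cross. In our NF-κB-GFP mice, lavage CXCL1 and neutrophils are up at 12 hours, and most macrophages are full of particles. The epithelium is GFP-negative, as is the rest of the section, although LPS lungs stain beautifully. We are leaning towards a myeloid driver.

Hold the order until you have measured target transcripts in purified populations. Your slides do not exclude the epithelium. Mild sterile particles can inflame a lung while all its cells remain unstained, probably because too little GFP accumulates, and LPS only verifies detection of a strong response. Nor does swallowing particles show that macrophages are activated.

1. Using wild-type mice, locate the response peak with whole-lung qPCR, lavage chemokines and neutrophil counts. Begin around 12 hours, as much of the transcript signal can be gone by the next day. Add macrophage collections at 3 and 6 hours.
2. Set up carbon, time-matched vehicle and LPS groups with at least four independent preparations apiece. A pool of lungs counts once.
3. Lavage, perfuse and digest with dispase. Separate off the CD45-positive leukocytes, deplete fibroblasts from the remainder, and verify type II purity by pro-surfactant protein C staining.
4. Purify lavage macrophages by sorting or two hours of adherence. Otherwise, neutrophil Tnf and Il1b could steer you to the wrong driver.
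5. Run qPCR for Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. Take ΔCt as target Ct minus the mean Ct of Actb and Hprt. Report abundance as 2^(−ΔCt) and induction over the same population from vehicle mice as 2^(−ΔΔCt).
6. Choose the driver for the population in which several targets rise reproducibly, with no requirement for GFP. If type II cells respond while macrophages react only to LPS, buy a type II driver.
7. Check that the induced genes match the lavage chemokines. If no fraction accounts for the whole-lung signal, postpone the purchase, because isolation loses some populations, notably type I cells.

Before committing to Rela, test NF-κB DNA binding in the responsive fraction, since transcripts only suggest the pathway. The knockout will then test whether those cells initiate recruitment.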